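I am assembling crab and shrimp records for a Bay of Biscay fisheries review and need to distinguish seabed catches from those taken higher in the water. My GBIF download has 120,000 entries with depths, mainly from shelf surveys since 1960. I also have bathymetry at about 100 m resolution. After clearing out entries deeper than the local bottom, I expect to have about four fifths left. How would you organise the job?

Mark the entries that fall beneath the grid instead of clearing them out. You could otherwise be left with nearer half than four fifths, with shelf catches hit hardest and only about one retained record in twenty classed as benthic. Even a valid trawl can disagree with its pixel.

For each entry, let d be catch depth minus mapped depth, counting downward as positive. With a tolerance t based on reported accuracy, values within ±t are benthic, lower values are planktonic, and higher values are held aside unclassified.

As a distinct test, reject catches reported below 500 m but located on the shelf side of that contour. This tends to affect much less than 1%, so show the two totals separately in your review.

Not every lab finds this pattern, and you should check it on a random draw before quoting numbers. Then map the held records, summarise them by survey, station, and decade, and try other tolerances. If many bottom-dwelling crabs are among them, sparse seabed coverage may reflect your filter.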